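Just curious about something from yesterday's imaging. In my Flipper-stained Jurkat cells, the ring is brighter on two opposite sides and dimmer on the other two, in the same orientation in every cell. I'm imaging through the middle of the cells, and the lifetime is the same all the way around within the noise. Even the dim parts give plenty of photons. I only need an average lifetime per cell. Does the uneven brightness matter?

No, it doesn't matter for your measurement. This is photoselection, and it is what you expect from Flipper sitting properly in a membrane.

The probe lines up roughly with the lipid tails, and it absorbs best when its long axis is parallel to the laser's polarisation. Around the equator of a round cell, the molecules point outwards like spokes, so two opposite sides are well aligned and the other two are not. The polarisation is fixed by the microscope, which is why every cell has the same orientation.

Your average will be weighted towards the bright arcs, but since the lifetime is the same all the way around, that introduces no meaningful bias. For the analysis:

1. Select the whole ring, with a threshold low enough to keep the dim sides, and leave out internal puncta and places where cells touch.
2. Pool those photons into one decay per cell and fit it the same way throughout, reporting the same lifetime measure each time.
3. Set the laser power using the bright arcs, since they would be the first to suffer pile-up.

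If you ever want an even ring for a figure, a quarter-wave plate in the excitation path can give you circular polarisation. For an average lifetime per cell, yesterday's data are fine as they are.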